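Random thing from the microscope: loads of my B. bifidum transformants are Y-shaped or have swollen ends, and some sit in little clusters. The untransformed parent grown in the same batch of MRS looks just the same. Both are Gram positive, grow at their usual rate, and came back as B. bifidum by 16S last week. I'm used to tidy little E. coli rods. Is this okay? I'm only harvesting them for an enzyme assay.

Yes, that's perfectly normal. Bifidobacteria are named for their forked shape, and Y forms, swollen ends and small clusters are all typical of B. bifidum. The amount of branching varies with medium and culture age, and since the parent looks the same, there's no reason to blame your construct.

Go ahead and harvest, taking both strains at the same growth phase. Clumping can make OD readings noisy, so resuspend well and normalize activity to total protein if you're using lysates. These cells are much tougher to break than E. coli, so bead beating in short bursts with cooling on ice is a good choice if your enzyme is intracellular.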